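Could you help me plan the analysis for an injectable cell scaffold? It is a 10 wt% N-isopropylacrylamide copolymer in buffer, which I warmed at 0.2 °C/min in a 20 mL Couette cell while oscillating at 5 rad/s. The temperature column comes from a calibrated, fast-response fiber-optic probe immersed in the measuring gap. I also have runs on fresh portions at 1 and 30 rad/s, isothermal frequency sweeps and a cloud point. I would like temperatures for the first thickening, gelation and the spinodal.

Every temperature on a heating curve belongs to the sensor, and it differs from the sample's by roughly the heating rate times the difference in their lag times. A sensor buried in a slowly warming bob could therefore make transitions read low on a fast ramp. The evidence is limited and differs among labs, so anyone relying on a built-in sensor should test several rates and work where the onset is constant.

Your probe responds quickly and sits in the very liquid being measured, and your heating is gentle. That source of error is absent, so I would analyze the existing curves without adjusting them.

First, locate the departure of G′ from its baseline at 1, 5 and 30 rad/s. If the three agree, report their common temperature as the pre-gel onset. The scaffold may still flow at that point.

Second, look through the isothermal sweeps for the temperature at which tan δ is flat across frequency. This is your gel point. Use the phase angle there, in radians, to obtain n = 2δ/π.

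Third, return to the ramp and plot G′/cos(nπ/2) together with G″/sin(nπ/2). Their intersection locates gelation during heating. If n is well above 0.5, the unscaled moduli can cross several degrees too high.

Fourth, provided that the material gels before it clouds, graph [G″²/(G′T)]^(2/3) versus 1/T, using kelvin. Draw a line through just the final linear portion between those two events, since cluster growth changes the slope before that. The line meets zero at the reciprocal of the spinodal temperature. If clouding comes first in your buffer, this fitting window does not apply.

Finally, see whether G″ has a local dip near the estimated spinodal. Close agreement supports the fit, although a scattering measurement might still differ by a degree or two. State the heating rate and probe position alongside all three temperatures.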